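A worm biologist who labels receptors from outside the cell would naturally assume that a brighter neuron has more receptor on its surface. But the fluorescent probe rides inward with its receptor and keeps shining. That internal store probably accounts for much of the light, so blocking uptake can actually dim the cell.

Someone watching a fungal gene regulator faces a similar difficulty. The protein carries a green tag that is tougher than the protein itself. Nuclei stay bright while the regulator is being destroyed, and it takes a blot to tell intact protein from leftover tag.

Each observer sees an accumulated record and takes it for the current state.

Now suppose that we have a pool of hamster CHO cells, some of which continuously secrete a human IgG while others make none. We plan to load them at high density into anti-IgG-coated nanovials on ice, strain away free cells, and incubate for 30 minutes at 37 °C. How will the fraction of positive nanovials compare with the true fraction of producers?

Ask when the recording starts. Captured IgG is our enduring tag, and we want it to represent the occupant's warm half hour. Yet capture begins at mixing, while all the cells share liquid. Our match is imperfect, because this label also passes between cells, and that gives us a chance to catch it on the way.

Plasma cells release enough antibody in the cold to mark their neighbours. For CHO cells that is a suspicion, but I would expect too many positives, and so an overrated pool.

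Load two portions. Give one unconjugated anti-human IgG, starting at 25 µg/mL, before it touches the nanovials. Rinse both cold before warming, so that no blocker competes during collection. If transfer matters, empty nanovials in the blocked tube should be dimmer while bright producers remain, and you should adopt the blocker. Keep to about 30 minutes unless a time course shows that you can go longer without saturation.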